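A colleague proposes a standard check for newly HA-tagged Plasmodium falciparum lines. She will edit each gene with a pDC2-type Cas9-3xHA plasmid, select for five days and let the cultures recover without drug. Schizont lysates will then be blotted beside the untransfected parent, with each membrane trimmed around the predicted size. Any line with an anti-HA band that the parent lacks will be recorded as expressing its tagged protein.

This rule could pass a line that makes no tagged target at all. Recovered parasites can still express Cas9 after the drug is withdrawn, and the construct yields anti-HA bands at roughly 168 and 95 kDa. Neither occurs in the parent. Targets of about 90–100 kDa are easily confused with the lower band, and trimming the membrane would discard the upper band that might have alerted her.

For lines still being designed, she should check the plasmid map and remove the shared epitope, either with untagged Cas9 or with another tag on the target. The parent is then an adequate control.

Wherever both proteins keep HA, each gel needs a further lane containing parasites whose sole HA-tagged protein is the same Cas9. She should leave the membrane intact and confirm the 168 kDa band in that lane. If a target overlaps the lower band, a longer run is the first thing to try, followed by a specific antibody or a new tag. She should record expression only for bands that both controls lack.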